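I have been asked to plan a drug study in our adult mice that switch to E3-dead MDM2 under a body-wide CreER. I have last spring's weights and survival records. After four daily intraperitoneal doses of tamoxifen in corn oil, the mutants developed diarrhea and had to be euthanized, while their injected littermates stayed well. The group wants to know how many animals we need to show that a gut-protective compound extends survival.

Ordinarily I would calculate group sizes from that survival curve, but it may describe a reaction to our injections. With p53 poised to act, tamoxifen in oil in the abdomen can badly injure the gut of a mouse that would otherwise live. The littermates cannot reveal this, since the damage takes both mutation and procedure. We could spend the study treating an artifact.

So I need a new baseline first. With protocol approval, I will pilot subcutaneous dosing in mutants and Cre-positive wild types over 20 g: 3 mg on day 1, then 2 mg on days 2–4, or 150 and 100 µL at 20 mg/mL. I will weigh daily and examine gut 5 and 10 days after starting. Allele-specific PCR and p53 staining must show induction comparable to that after abdominal dosing, or survival could just mean poor switching.

The evidence for this route effect rests on few animals, so our pilot decides. If well-switched mutants stay healthy, there is no early death for the compound to prevent.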